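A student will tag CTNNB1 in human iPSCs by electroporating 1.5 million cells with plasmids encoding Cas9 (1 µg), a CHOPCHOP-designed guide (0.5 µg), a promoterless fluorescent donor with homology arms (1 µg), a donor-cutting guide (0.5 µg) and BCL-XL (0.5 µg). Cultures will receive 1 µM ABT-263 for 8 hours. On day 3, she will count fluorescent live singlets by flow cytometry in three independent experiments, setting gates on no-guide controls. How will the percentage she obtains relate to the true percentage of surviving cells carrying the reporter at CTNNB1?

Counting knock-ins with a promoterless reporter relies on the target being expressed strongly enough in the cells at hand, and on the donor staying dark elsewhere. CTNNB1 suits this well. Although free β-catenin is rapidly degraded without Wnt signalling, iPSCs maintain a large pool bound to E-cadherin, and brief dissociation should not destroy the attached fluorophore. Three days is enough for most edited cells to become visible, although late integrations and dim cells may be missed.

False positives could come from residual donor or from cut donor inserting elsewhere. The no-guide controls account for leakiness from intact plasmid, though not for effects of cutting it. However, an off-target insertion generally needs an active gene, the right orientation and a usable reading frame to fluoresce, so these should be rare beside targeted events. Conversely, some copies will enter CTNNB1 backwards or out of frame by end joining. Those cells carry reporter DNA but stay dark, and they are not useful tags.

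BCL-XL and ABT-263 change which cells survive, favouring those that took up plasmid. That can raise the edited fraction considerably, but it raises the true and measured percentages together, because your question concerns survivors.

Her percentage should therefore be a good estimate of the surviving cells with a functional reporter at CTNNB1, probably slightly low, and somewhat lower still relative to insertions of any kind. It will not distinguish one tagged allele from two or certify perfect junctions. Fluorescence at cell borders and junction PCR on sorted cells would confirm correct tagging.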